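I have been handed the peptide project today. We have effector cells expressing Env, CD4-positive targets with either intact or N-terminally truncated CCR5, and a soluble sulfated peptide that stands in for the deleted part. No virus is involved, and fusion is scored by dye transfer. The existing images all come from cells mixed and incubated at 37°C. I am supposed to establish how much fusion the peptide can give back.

I need to think about which step is slow. Peptide binding is quick, but engaging the shortened receptor seems to take hours, and only proceeds with peptide bound. At 37°C, Env probably inactivates first, so our images could understate capacity severalfold. A cool pause should help, provided the peptide is there for all of it. Adding it near the end would waste the wait.

First I'll find each receptor's warmest nonfusing temperature, testing the truncated one with peptide. I expect about 27°C for truncated and 18°C for intact. I can't use 18°C for both, since the truncated form engages poorly there.

Then I'll add 200 μM peptide at mixing, hold each plate at its own temperature for two hours, and give both two hours at 37°C without washing. Wells given saturating gp41 inhibitor just before warming should show essentially no transfer.

With F = fused/(fused + unfused targets touching effectors), my percent rescue is 100 × [F(truncated with peptide) − F(truncated alone)]/F(intact).

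The timing rests on one Env, so I'll lengthen the hold until rescue levels off.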